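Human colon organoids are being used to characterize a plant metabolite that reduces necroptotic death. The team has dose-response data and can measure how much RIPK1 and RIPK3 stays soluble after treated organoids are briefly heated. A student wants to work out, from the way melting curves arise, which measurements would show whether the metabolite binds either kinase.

Assign the RIPK3 question to recombinant human kinase domain, where a known binder gives a signal. The reason follows from what each curve measures.

A ligand that prefers folded protein makes unfolding less favorable, raising the melting temperature, Tm. A cellular curve, however, records solubility after heating, which also depends on aggregation and the protein's surroundings. Binding need not move it. GSK′872 binds and inhibits purified RIPK3, yet endogenous human and mouse curves overlap with vehicle even at 20 µM. Since a binder and a nonbinder can look identical, an unchanged curve cannot exclude binding. The cause is unknown, and the limited blots could have missed small shifts.

To observe unfolding more directly, combine 6–12 µg of either kinase domain with SYPRO Orange in 25 µl. Ramp from 25 to 80 °C at 1 °C per minute, testing vehicle, threefold metabolite dilutions from 30 µM and, for RIPK3, 30 µM GSK′872.

Fluorescence rises as hydrophobic surfaces emerge and falls with aggregation, so discard points beyond the peak before fitting a Boltzmann sigmoid. Subtract vehicle Tm and describe the dependence on concentration C as ΔTm = ΔTmax × C/(K + C). Because this is an empirical fit to heated protein, K is only apparent and can be over ten times the IC50.

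Stabilization does not establish inhibition, so also measure ADP production over four hours with 10 µM ATP and 10 nM RIPK3 or 200 nM RIPK1. Let 1 µM GSK′872 define full RIPK3 inhibition. If the reference responds in both assays and the metabolite in neither, that kinase domain is probably not a target.

Finally, cellular RIPK1 does respond to its reference. Treat organoids with 20 µM metabolite for an hour and heat for three minutes across 44–52 °C, checking that GSK′481 stabilizes RIPK1 in this material.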